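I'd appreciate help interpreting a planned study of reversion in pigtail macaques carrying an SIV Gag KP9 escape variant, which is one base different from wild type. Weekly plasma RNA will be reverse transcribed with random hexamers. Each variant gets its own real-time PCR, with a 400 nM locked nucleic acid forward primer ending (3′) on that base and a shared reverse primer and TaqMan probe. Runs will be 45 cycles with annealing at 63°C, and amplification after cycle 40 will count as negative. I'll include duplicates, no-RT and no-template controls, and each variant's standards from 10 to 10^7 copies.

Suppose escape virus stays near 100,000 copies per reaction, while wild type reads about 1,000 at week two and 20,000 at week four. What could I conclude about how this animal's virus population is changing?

The main concern with a one-base difference is that the wild-type primer can occasionally extend on escape template. Matched standards and no-template controls cannot reveal this, and the cycle 40 cutoff would not exclude it, since a signal equivalent to 1,000 copies appears much earlier.

To explain the week-two reading, cross-priming would have to reach 1%, a delay of only about seven cycles relative to matched template. Week four would require 20%, a delay of just over two cycles. A working 3′ locked nucleic acid primer typically delays mismatched amplification by roughly ten cycles or more, giving about 100 false copies or fewer here, although this depends on the mismatch. More decisively, escape template stays constant, so its background should too. Even if the entire first reading were background, about 19,000 additional copies would remain.

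Differences in RNA recovery or reverse transcription are also unconvincing explanations. Both variants share the same randomly primed cDNA, so losses would affect them together and could not plausibly shift their ratio twentyfold.

The result would therefore show wild type expanding from about 1% to about 17% of the measured plasma population, while escape virus remains dominant. That is consistent with reversion and a wild-type advantage of roughly 0.2 per day in this animal, although it cannot distinguish new back mutation from outgrowth of a pre-existing minority. Running 100,000 escape standard copies in the wild-type assay would refine the early value and the rate, but the rise itself stands.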